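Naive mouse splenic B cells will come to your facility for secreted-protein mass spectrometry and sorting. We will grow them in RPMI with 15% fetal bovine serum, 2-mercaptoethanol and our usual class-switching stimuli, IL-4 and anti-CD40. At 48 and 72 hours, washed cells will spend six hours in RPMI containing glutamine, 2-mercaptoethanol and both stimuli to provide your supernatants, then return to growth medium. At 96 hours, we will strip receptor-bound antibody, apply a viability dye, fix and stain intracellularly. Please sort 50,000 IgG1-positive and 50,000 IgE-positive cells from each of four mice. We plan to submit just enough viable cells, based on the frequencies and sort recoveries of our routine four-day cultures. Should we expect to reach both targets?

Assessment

Each collection tube will fill according to the number of viable cells submitted, the fraction staining for that isotope and the sort recovery. False IgE positives are an obvious concern because B cells capture secreted IgE on CD23, but stripping before intracellular staining addresses that. Fixation and sorting also lose cells, although our routine recoveries should cover those losses if the processing is the same.

The frequencies are harder to carry over, because these cultures will have a different history. To provide supernatants, they will twice be washed and moved from 15% serum into medium with no serum or replacement protein. That totals twelve hours during their fastest proliferation. Glutamine, 2-mercaptoethanol, IL-4 and anti-CD40 maintain some support, but they do not replace serum lipids, albumin and transferrin. Activated B cells can divide every six to ten hours, so each interval takes up much of a cycle, and recovery may lag after serum returns.

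If this only killed cells at random, counting viable cells at submission would compensate, provided we had grown enough. But class switching is linked to division number, and IgE generally appears after more divisions than IgG1, often through an IgG1 intermediate. Losing even one division could therefore substantially shrink the IgE fraction at 96 hours in a culture that looks healthy.

Because IgE is normally the rarer population, it will set our input. For illustration, 5% IgE and 50% recovery would call for two million cells, and a fall to 3% would leave us with 30,000. The more abundant IgG1 cells in that same sample would have room to decline and still reach 50,000.

We should not count on reaching both targets. IgG1 will probably succeed, but an IgE shortfall is more likely than not, though its size is uncertain. We should first run a pilot including both serum-free intervals, then size each mouse's submission from that IgE yield with a roughly twofold margin.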